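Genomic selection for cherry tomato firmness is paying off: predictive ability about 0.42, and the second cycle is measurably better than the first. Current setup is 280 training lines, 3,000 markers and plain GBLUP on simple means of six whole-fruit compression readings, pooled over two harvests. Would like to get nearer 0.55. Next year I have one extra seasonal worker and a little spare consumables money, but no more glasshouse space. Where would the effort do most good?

Put the extra worker into better phenotypes on the same 280 lines, mainly by sampling more harvests. With 3,000 markers, denser genotyping or a fancier model is unlikely to add much.

First, reanalyse what you have, which costs nothing. Replace simple means with line estimates adjusted for harvest, test day, glasshouse position and operator, and weight them by precision in GBLUP. Check fruit diameter as a covariate too, because compression partly reflects size. Removing that signal may lower predictive ability while giving you a more useful trait.

Then let the variance components set the sampling. If line by harvest variation is substantial, as it often is, go to four harvests of six fruit each. If fruit-to-fruit variation dominates, doubling the fruit per harvest is cheaper. Either way, have the worker tag fruit at breaker and pick a fixed number of days later from comparable truss positions, then test at one temperature in random order. Spend the consumables money on tags and barcodes.

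Heritability will tell you whether 0.55 is realistic. Raising line-mean heritability from 0.5 to 0.75 would take 0.42 to about 0.51, with a little more from better training. If it is already near 0.8, extra readings will do little, and you should instead replace the least relevant 60 to 80 lines with genotyped material from your current cycle.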